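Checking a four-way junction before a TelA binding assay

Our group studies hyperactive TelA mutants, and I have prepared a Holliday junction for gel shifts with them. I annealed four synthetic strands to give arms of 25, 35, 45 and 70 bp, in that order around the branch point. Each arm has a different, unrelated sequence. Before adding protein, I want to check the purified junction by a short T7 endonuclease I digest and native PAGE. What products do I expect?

Use the standard prediction, in which the nuclease cuts two opposing strands and each product keeps two neighbouring arms.

You would expect something different if a hyperactive TelA mutant had generated the junction at an inverted repeat. Such junctions can be digested mainly to single arms, even when the centre of the repeat is asymmetric. Yours was annealed from synthetic strands and has four unrelated arms, so it is an ordinary asymmetric junction. Your plan to add TelA later has no bearing on this digest.

Simply add up adjacent arms. Cleavage across one axis gives 25 + 35 = 60 bp and 45 + 70 = 115 bp. Cleavage across the other gives 35 + 45 = 80 bp and 70 + 25 = 95 bp. The products are nicked duplexes and should run near those sizes. One pair may be stronger if the enzyme prefers one axis.

Load undigested junction and a small duplex ladder beside the digest. If the slow band converts into those pairs, go ahead with your gel shifts.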